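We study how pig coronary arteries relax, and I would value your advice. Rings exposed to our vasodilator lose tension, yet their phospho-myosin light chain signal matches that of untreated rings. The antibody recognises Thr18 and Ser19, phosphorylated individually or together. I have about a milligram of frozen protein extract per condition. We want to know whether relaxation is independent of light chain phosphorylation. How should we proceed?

First find out whether light chains have shifted from two phosphates to one. They would remain visible to your antibody, so an unchanged band cannot establish independence.

Order heavy synthetic peptides matching the mono- and diphosphorylated forms, plus an unmodified stretch of light chain. Base them on a digest that retains both sites and the epitope. Test this, since trypsin cuts close to Thr18.

Digest 100–200 µg of each extract, spike every digest with identical amounts of the standards, and desalt. Collect the phosphopeptides overnight at 4°C using your antibody covalently attached to beads, and collect the unmodified peptide with its own antibody. Wash, elute and measure by MALDI mass spectrometry.

For each form, calculate (endogenous/standard in treated rings) ÷ (endogenous/standard in untreated rings), then divide by the unmodified peptide's fold change. Less diphosphorylated peptide alongside more monophosphorylated peptide would reveal a response that the blot concealed. Repeat the captures to gauge noise, and use MS/MS if you need to know which residue keeps its phosphate.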